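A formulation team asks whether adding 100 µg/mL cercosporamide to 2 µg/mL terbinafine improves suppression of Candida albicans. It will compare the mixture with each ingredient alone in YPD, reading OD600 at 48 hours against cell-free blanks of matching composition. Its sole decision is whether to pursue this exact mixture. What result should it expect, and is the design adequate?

Absorbance by the compounds is no concern, because the matched blanks remove it.

Combining an inhibitor with a drug can mask the importance of the inhibitor's target if the two interfere. Cercosporamide can hide Pkc1's role in terbinafine tolerance, perhaps through inactivation, which is why that question calls for staurosporine. The error arises, however, only when growth is used to infer something about the kinase. This team is judging the mixture itself, so any interference is part of the performance it wants to measure.

It should expect little or no improvement over terbinafine, although isolates may differ. It should run the comparison as designed and drop the mixture if it offers no gain.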